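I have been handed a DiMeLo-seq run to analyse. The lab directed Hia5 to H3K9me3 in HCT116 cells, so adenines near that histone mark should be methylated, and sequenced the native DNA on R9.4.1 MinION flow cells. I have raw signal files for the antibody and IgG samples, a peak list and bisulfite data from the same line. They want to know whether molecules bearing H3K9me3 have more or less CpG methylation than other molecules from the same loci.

My first thought is Megalodon's all-context model, since it reports both marks. But the molecules I care about are the ones loaded with 6mA, which shifts the current and costs that model much of its CpG accuracy. I could mistake a calling error for an effect of H3K9me3. Hidden Markov model callers stay accurate even without modelling 6mA, so my CpG calls must come from Nanopolish or nanoHiMe.

I will basecall with Guppy's standard high-accuracy model, align with minimap2, and run `nanopolish index` followed by `nanopolish call-methylation`. That gives me a log-likelihood ratio, LLR = ln[P(signal | methylated) / P(signal | unmethylated)]. I will count 1.5 or more as methylated and −1.5 or less as unmethylated, leaving everything between out of my fractions. Closely spaced CpGs will share a call.

The adenines need their own pass. I will use nanoHiMe on windows of about 50 bp, because shorter ones are less accurate. It cannot resolve single adenines, but I don't need that. Averaging Megalodon's adenine probabilities per window is my fallback. Starting from a stringent nanoHiMe LLR of 32, I will sweep the cutoff, weighing sensitivity against the antibody-to-IgG ratio of the fraction of positive windows within peaks. Then I can join the two tables by read identifier and position.

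How will I know it worked? A good genome-wide match to bisulfite could hide trouble in the labelled domains, so I need correlations and mean signed differences inside and outside them. I should not assume which way any error runs, and I should expect weaker agreement at low coverage.

The evidence for this choice is narrow, coming from nanoHiMe's developers and covering one Megalodon model on R9.4.1. Before trusting another caller, I would compare its CpG accuracy with and without 6mA, using amplified DNA left untreated or treated with M.SssI, Hia5 or both.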